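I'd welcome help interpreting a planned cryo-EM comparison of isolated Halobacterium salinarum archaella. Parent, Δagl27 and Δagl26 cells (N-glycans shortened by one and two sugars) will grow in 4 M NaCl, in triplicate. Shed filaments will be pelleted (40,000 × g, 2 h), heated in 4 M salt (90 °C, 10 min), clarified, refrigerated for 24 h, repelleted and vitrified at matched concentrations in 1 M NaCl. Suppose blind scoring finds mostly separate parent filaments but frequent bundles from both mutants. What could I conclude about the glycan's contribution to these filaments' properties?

Pelleting, heating and lowering the salt could all encourage filaments to stick together. However, the parent undergoes the same treatment and remains mostly separate at the same concentration, so handling alone cannot explain the contrast. Even if preparation promotes contact, it is the filaments with shortened glycans that stay associated. Seeing this in two different mutants, with replicate cultures and blind scoring, also makes a strain or grid quirk unlikely.

You could reasonably conclude that the full-length N-glycan helps keep isolated archaella apart under these conditions, and that losing even one sugar promotes bundling. Reduced steric shielding, hydration or surface charge would each be a plausible explanation.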